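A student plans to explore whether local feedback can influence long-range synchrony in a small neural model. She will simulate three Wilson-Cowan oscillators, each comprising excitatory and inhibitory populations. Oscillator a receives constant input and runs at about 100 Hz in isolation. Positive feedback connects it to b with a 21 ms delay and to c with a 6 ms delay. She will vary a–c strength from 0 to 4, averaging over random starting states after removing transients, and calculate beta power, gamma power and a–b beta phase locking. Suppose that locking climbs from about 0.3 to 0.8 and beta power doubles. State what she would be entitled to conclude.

She would be entitled to conclude that, in this model, strengthening the short-delay local feedback increases beta power and long-range beta synchrony. Local feedback can therefore influence synchrony across a long-range connection whose own strength has not changed.

The inference is causal because she sets the a–c strength herself while holding the input, delays and a–b coupling fixed. Removing transients and averaging over random starting states means the effect is not a start-up response or the product of one lucky initial condition. A rise in phase locking from about 0.3 to 0.8 is large, taking a and b from a loose phase relationship to a fairly consistent one. The doubling of beta power fits with the local loop shifting the dynamics of a, which alone runs at about 100 Hz, towards a slower rhythm that it can share with b.

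One might wonder whether the result depends on choosing 21 ms and 6 ms, since loop delays help set oscillation frequencies. Other delays could well change the size of the effect or the band in which it appears. That would matter if she claimed that it occurs for all delays, but her question is whether it can occur, and one reasonable pair of short and long delays is enough to answer that. The delays are also constant throughout the sweep, so the change she sees is attributable to a–c strength. Her conclusion stands.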